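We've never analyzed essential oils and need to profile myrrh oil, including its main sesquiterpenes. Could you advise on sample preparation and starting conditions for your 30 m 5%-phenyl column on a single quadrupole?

Dilute 10 µL of oil in 1 mL of hexane and inject 1 µL at 50:1 split through a clean, deactivated liner. Distilled oil needs no cleanup, but check that yours isn't a resinoid or blended with carrier oil, since both foul the inlet.

Assuming a 0.25 mm, 0.25 µm column, use helium at 1 mL/min and a 220 °C inlet. Run from 60 to 246 °C at 3 °C/min, then ramp to 280 °C and hold for 10 minutes. Set the transfer line to 280 °C and the source to 230 °C, scanning m/z 40 to 400 at 70 eV after a 3 minute solvent delay.

Expect furanoeudesma-1,3-diene, curzerene and lindestrene, with some β-elemene and germacrenes. Heat converts furanodiene to curzerene and germacrenes to elemenes, so those proportions partly reflect your method. A second run with a 180 °C inlet helps reveal this, although conversion also happens on the column. Product formed along the column elutes as a hump or raised baseline ahead of its parent, so its normal peak misses that loss. If you see a hump with the product's spectrum, try holding the oven cooler until the parent elutes and check that it shrinks. For native furanodiene content, use HPLC or NMR.

Sesquiterpene spectra look very alike, so run C8 to C30 alkanes under the same program and match retention indices as well as spectra, ideally against the Adams library. Area percent is fine for a profile. For concentrations, add an internal standard such as tridecane and calibrate with authentic compounds.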